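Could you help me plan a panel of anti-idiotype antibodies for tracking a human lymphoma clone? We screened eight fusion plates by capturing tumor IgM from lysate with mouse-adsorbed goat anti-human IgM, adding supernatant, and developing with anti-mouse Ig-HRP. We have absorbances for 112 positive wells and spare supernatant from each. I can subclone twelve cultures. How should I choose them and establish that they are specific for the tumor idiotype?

First establish which wells recognize human IgM at all. Your capture serum may bind mouse IgM directly, probably because human and mouse μ chains share epitopes and the mouse Ig used for adsorption is mostly IgG. Your conjugate would then report any IgM secretor as a hit, so choosing by absorbance could waste all twelve places.

1. Rescreen with protein G-HRP, which detects IgG but neither mouse nor human IgM. This is the decisive change. Coat these plates with F(ab')2 anti-human IgM, because protein G would bind an intact goat coat.
2. Run your anti-mouse Ig assay alongside it. It is more sensitive across subclasses and catches weak IgG hits that protein G misses.
3. Include irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate, and in uncoated, blocked wells. An IgM signal that needs the coat but no lysate indicates cross-capture. Evidence on how often this happens is thin, so check each serum lot.
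4. Accept the protein G plates only if irrelevant IgM reads at background and a known mouse IgG against human IgM stays positive.
5. Isotype the hits and retest them without lysate. Wells that need lysate and react with both detectors are your IgG candidates. For wells seen only by anti-mouse Ig, the isotype separates weakly detected IgG from possibly cross-captured IgM.
6. If you would use IgM antibodies, test those wells on directly coated, purified tumor IgM. The sandwich captures genuine and irrelevant IgM alike, so it cannot classify them.
7. Confirm candidates on purified tumor IgM, on tumor cells, and on IgM-negative cells. A lysate-dependent antibody could still recognize a co-captured protein.

Now test the confirmed binders against several unrelated human IgMs, including some with the tumor's light-chain type. Subclone up to twelve that bind only the tumor protein.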